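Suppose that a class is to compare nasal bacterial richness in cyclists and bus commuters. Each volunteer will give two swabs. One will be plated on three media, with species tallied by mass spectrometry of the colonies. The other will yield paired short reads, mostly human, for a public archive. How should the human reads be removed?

A study that both discards data and counts species invites caution, because marginal detections can disappear with the discarded material. In nasal metagenomes, stringent Bowtie2 filtering can reduce Sylph richness by about two-thirds, perhaps by removing bacterial reads and perhaps by eliminating false calls.

Both routes require the count to be calculated from filtered reads. This class counts species from colonies, so no alignment setting can add one or take one away.

The filter can therefore be chosen for privacy, as usual for an archive. Align to T2T-CHM13 with Bowtie2 in very-sensitive-local mode, treating mates independently. Deposit the pairs in which neither mate aligns, and report cultured richness directly from the plates.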